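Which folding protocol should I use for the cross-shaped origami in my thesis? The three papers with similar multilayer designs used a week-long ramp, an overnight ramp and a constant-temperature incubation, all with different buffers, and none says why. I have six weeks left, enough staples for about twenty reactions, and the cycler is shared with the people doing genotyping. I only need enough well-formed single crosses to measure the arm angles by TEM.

Use the overnight ramp. It usually gives plenty of particles for TEM, whereas constant-temperature folding needs an optimum you don't yet know. The week-long ramp ties up the cycler and may mostly add multimers, since even multilayer designs can fold within a few hours over a narrow temperature range.

Set up 50 µL reactions with 20 nM scaffold and 100 to 200 nM of each staple in 5 mM Tris, 1 mM EDTA and 5 mM NaCl at pH 8. Heat to 67 °C for 15 minutes, cool from 65 to 58 °C at 30 minutes per degree, as some designs fold that high, continue to 44 °C at an hour per degree, then cool quickly to 4 °C. Spend five reactions on 10, 13, 16, 19 and 22 mM MgCl2, since magnesium is the buffer difference that matters most.

Run them beside bare scaffold on a cooled 2% agarose gel in 0.5× TBE with 11 mM MgCl2. Cut out the sharpest, fastest monomer band, recover it by freeze and squeeze, and stain with uranyl formate on glow-discharged grids. One good reaction makes several grids.

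If you see ladders of multimers or heavy wells, omit the staples at the arm tips to stop stacking, and check whether aliquots iced after the 58 and 53 °C steps run cleaner. If every lane smears and looks underfolded, try a weekend ramp at three hours per degree.

Book the TEM for week two, leaving time for a repeat. Measure at least a hundred isolated crosses lying flat, all in the same buffer, and note in the thesis that adsorption and staining can alter the angles.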